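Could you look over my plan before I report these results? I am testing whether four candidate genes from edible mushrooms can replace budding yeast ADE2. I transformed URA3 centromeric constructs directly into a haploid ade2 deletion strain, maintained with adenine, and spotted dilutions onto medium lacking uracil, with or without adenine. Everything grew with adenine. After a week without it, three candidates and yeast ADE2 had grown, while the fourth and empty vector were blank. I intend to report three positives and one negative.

Your reading is sound. Negatives need extra work when an essential gene is tested by sporulating a heterozygous diploid and plating the mixture on haploid-selection medium. Real rescue can go unseen there, possibly because background colonies mask weak growth, and tetrad dissection is the remedy. Labs have had mixed experience with that problem, so compare plates against tetrads if you ever adopt that design.

You started with a viable deletion haploid. The cells you spotted already have the deletion and were selected for the plasmid, so there are no spores to recover and nothing to dissect. Finish in the ordinary way.

1. Repeat the spots with a few independent transformants, keeping both controls on each plate.
2. Verify the fourth construct's insert, so that a cloning error does not explain its failure.
3. Show the plates with and without adenine together, which demonstrates that you spotted living cells.
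4. If the pattern holds, report that three candidates complement and one does not under these conditions.

Avoid concluding that the fourth has a different function, since poor expression, mislocalization, or codon usage could give the same result.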